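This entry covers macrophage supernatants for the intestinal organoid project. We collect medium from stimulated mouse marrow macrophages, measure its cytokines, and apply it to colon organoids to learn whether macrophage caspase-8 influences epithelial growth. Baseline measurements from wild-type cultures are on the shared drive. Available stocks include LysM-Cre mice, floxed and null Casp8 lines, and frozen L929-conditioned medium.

The usual choice, flox/null marrow in L929 medium, can leave only undeleted macrophages, possibly because one excision kills early progenitors.

1. Use Casp8 flox/flox LysM-Cre donors, because needing two excisions may delay loss until it is tolerated.
2. Supply 100 ng/mL recombinant M-CSF, since conditioned medium varies.
3. Leave necroptosis unblocked, because necrostatin-1 or Ripk3 deletion dampens the cytokine changes.
4. Check yield and deletion by cell counts, PCR and immunoblot before collecting supernatants. The explanation is unproven, and other labs report mixed success.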